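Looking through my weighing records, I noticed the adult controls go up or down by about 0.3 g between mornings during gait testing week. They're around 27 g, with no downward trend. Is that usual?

Yes, that's entirely usual. A 0.3 g change in a 27 g mouse is about 1% of body weight, which a recent meal, a drink or a full bladder easily accounts for. With no downward trend, you can carry on with gait testing as planned.

For the tidiest records, weigh at the same time each morning, before testing and on the same balance. I'd only look closer if a mouse lost weight steadily over several days, dropped around 5% overnight or seemed unwell.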